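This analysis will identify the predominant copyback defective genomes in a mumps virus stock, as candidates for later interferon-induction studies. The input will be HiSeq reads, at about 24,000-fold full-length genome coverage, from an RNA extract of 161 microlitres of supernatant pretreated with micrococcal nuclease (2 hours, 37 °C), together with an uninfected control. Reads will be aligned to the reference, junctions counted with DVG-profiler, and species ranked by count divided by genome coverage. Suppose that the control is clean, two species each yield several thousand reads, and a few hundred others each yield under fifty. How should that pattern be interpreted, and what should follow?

I first wonder whether library preparation could have created these junctions. Reverse transcriptase can switch templates, and an uninfected control cannot reveal artefacts that need viral RNA. That could explain many species below fifty reads. It is much less likely to yield thousands of reads at two precise junctions, especially if those reads have varied start positions.

Next I consider whether the preparation distorts the ranking. Micrococcal nuclease removes exposed RNA, but replicating copybacks are encapsidated like full-length genomes, so both should largely survive. Dividing by genome coverage leaves the order unchanged, and ordinary recovery biases are unlikely to close a gap of roughly a hundredfold. Several thousand reads against 24,000-fold coverage suggests roughly 0.1 to 0.3 copies of each per genome, which I would treat as semi-quantitative.

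I therefore read this as a stock dominated by two copyback species, with a tail of rare genomes and probably some artefacts. I would take those two forward, confirm their junctions by copyback-specific RT-PCR and Sanger sequencing, and check their predicted lengths against the rule of six. The tail can be recorded without individual follow-up. Abundance makes the two sensible candidates, while their ability to induce interferon remains for the later experiments to establish.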